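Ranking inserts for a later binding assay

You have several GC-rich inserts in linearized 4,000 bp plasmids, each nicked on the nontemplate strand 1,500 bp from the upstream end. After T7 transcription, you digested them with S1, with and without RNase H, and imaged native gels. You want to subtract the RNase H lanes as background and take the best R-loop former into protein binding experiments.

Do not subtract those lanes, because you could discard your best insert. Subtraction assumes that DNA closes once its RNA is gone. A strand displaced from a nick has a loose end and often folds on itself. RNase H then uncovers template that the hybrid was protecting, so S1 breakage can rise and the corrected value can turn negative.

To diagnose this, proceed as follows.

1. Verify that every construct is almost fully nicked, and titrate S1 until nicked, untranscribed DNA is barely cut.
2. Treat nicked and unnicked DNA, transcribed and untranscribed, with buffer, S1, RNase H, or both enzymes simultaneously.
3. Look for a sharp 1,500 bp band and, for hybrids of 100–200 nucleotides, a smear around 2,300–2,400 bp. These should be strong only in the nicked, transcribed double digest, with plenty of full-length DNA left.

Rank the inserts by the fraction supershifted by S9.6 antibody, confirming that RNase H abolishes the shift. Double-digest cleavage is an unsafe substitute, since it also depends on folding. A poorly folding strand may simply reanneal, and no folding threshold is established.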